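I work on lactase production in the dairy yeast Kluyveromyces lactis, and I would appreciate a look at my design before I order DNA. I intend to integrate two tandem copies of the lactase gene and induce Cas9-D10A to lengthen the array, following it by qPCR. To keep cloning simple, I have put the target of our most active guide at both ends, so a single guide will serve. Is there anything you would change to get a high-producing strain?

Change one of the two targets. As drawn, your cassette invites a strong nick at each end, an arrangement that can expand poorly or not at all. A strong nick opposite a moderate or weak one can be far more productive. That guidance comes from a few pairs in Saccharomyces cerevisiae, with no proven mechanism, so treat it as a starting design to verify in your species.

Begin by ranking several guides in K. lactis, using either expansion from a single nick or a plasmid reporter that becomes fluorescent after nick-induced recombination. Prediction software is a poor substitute.

Leave your strongest target at one end. At the other, place a different target with around a third to half of its solo rate, and express both guides. Order a second version with a weak target there as well. Do not dismiss that one for looking inactive, because such a partner can still multiply the strong guide's effect. Your symmetric design can serve as the comparison. Include an origin that works in your host within the repeated unit.

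Once the unequal cassettes are integrated, assay each guide separately, both together and a no-guide control. These solo measurements are the ones to trust, since moving a target, even just past a marker, may alter its strength.

Grow at least three induced cultures per condition for roughly three days. Total the generations as log2(final density / initial density) summed over passages, and calculate copies gained per generation from the qPCR means. Express synergy as the paired rate over the sum of both solo rates, and assess the interaction by two-way ANOVA with correction for multiple comparisons.

Advance whichever cassette adds copies fastest, since impressive ratios can come from tiny solo rates. If gain stalls, try a weaker target on one side. Confirm the array with long reads, then screen clones for lactase output, which may be highest at intermediate dosage.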